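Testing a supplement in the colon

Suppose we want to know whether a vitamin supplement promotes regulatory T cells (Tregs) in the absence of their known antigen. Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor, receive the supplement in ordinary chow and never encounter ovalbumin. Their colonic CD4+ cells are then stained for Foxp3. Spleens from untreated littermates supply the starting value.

The starting value must come from untreated colon. Although these mice have essentially no thymic and few splenic Tregs, their intestinal Foxp3+ percentage can exceed wild type, so a useless supplement could look effective. This background is partly diet-dependent and resembles thymic Tregs by Helios, Neuropilin-1 and DNA demethylation. Measure percentages and absolute counts in unsupplemented littermates for every tissue and base diet used, and credit the supplement only with the difference. Laboratories disagree about this background, so establish its size in your own colony.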